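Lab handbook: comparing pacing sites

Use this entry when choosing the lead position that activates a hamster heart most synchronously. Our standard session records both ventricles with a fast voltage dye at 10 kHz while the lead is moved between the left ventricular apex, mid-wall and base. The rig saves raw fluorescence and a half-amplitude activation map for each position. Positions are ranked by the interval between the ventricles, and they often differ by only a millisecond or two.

1. Inspect minimally filtered upstrokes before ranking anything, and map those that rise quickly and then creep upward. Over a thin right ventricle, the second phase probably comes from the septum. It raises the peak and, in mice, makes half-amplitude times roughly 2 ms late.

2. Repeat the inspection for each lead position, because changing the activation sequence may change the bias.

3. Retime all sites at the Savitzky–Golay derivative peak, using the shortest stable window. Check that the peak falls on the first fast rise, since timing that phase removes about half the error.

4. Map half-amplitude minus derivative times, and rank the positions again. This exposes differences that depend on the criterion, although a remaining millisecond can still be artifact.

5. Settle close rankings with the steepest downstroke of unipolar electrograms. Subtract each electrode time from the mean nearby optical time, and group the errors by region and shape. The mouse estimates are thinly supported and cannot serve as hamster corrections.

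6. If electrodes are unavailable, report both timings and leave close rankings unresolved wherever two-phase upstrokes could explain them.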